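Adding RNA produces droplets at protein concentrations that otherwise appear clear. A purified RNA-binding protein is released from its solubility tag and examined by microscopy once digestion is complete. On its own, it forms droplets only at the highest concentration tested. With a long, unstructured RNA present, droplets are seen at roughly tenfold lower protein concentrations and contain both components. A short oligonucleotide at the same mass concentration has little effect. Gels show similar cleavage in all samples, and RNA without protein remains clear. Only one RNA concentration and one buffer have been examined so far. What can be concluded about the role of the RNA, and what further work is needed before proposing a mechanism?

The long RNA promotes condensation and enters the droplets under this one condition, but you can't yet say that it lowers the threshold tenfold. Some weakly interacting proteins stay clear for hours after cleavage and then condense, so the RNA could just be speeding up nucleation. The controls argue against altered cleavage or RNA condensing alone. The likeliest explanation is that it acts as a multivalent scaffold linking several proteins, but that remains a hypothesis, because the oligonucleotide may simply fail to bind.

First repeat the titration with and without RNA, sealed at constant temperature, imaging after digestion and at about 12 and 24 hours. If protein alone catches up, the effect is kinetic. A gap that remains once both boundaries stop moving supports a lower threshold.

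Test oligonucleotide binding by fluorescence anisotropy or a gel shift. Then compare a length series built from the same sequence, such as poly(U) of 15, 50, 200 and 1,000 nucleotides, at equal mass. A short RNA that binds, fails to promote droplets and dissolves them in excess would strongly support scaffolding. An RNA-binding mutant should lose the enhancement.

Next, vary protein against RNA, from roughly 1 to 1,000 ng/µL. Excess RNA often dissolves condensates, so one concentration can mislead. Repeat key points at 50, 150 and 300 mM salt with magnesium fixed, and try polyphosphate. If it substitutes for RNA, general charge interactions are probably sufficient.

Quantify the boundary by measuring both components in the supernatant after spinning, since clear samples can contain unresolved assemblies. Check fusion and reversal on dilution to distinguish droplets from aggregates, and add RNase to see whether RNA is needed to maintain them. Run the RNA on a denaturing gel after incubation too, because protease preparations can carry RNase.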